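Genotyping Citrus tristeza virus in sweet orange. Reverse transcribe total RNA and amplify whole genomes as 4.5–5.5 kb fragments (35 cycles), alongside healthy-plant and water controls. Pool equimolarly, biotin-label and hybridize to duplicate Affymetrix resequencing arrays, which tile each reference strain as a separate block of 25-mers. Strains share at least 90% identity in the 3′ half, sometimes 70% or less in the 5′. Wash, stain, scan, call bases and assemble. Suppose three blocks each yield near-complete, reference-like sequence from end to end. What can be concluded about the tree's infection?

I first wonder whether one virus could light up three blocks. At 90% identity, roughly 7% of 25-mers would match perfectly if differences were scattered, and more would in conserved stretches, so I expect cross-hybridization in the 3′ half. At 70% identity, though, a typical probe faces seven or eight mismatches. Neither the hybridization salts nor a slightly lenient wash would turn that into kilobases of correct calls. Biotin labelling and staining can alter brightness and background, and the array surface can bind some material nonspecifically, but these effects would give patchy calls or no-calls. They would not consistently select the right base from four alternatives.

Next I consider what the enzymes do besides copying. Reverse transcriptase can switch templates, and incomplete products can prime on related genomes over 35 cycles, creating chimeras. That only reshuffles sequence already present, so it cannot invent a third divergent 5′ half. Primer preference and equimolar pooling distort abundance, while fragmentation for hybridization erases linkage. These limit the detail I can claim, but do not add genotypes.

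Could tubes, water or extraction reagents supply foreign amplicons? Contamination would have to deliver several long fragments covering a whole extra genome while sparing the healthy-plant and water controls. If those are clean, that is unlikely.

I would conclude that the tree has a mixed infection with at least three CTV genotypes, each closely related to the corresponding reference. The decisive evidence is the continuous calling through the 5′ regions where those references diverge. The arrays do not establish their proportions, exclude additional strains or show that each assembly is one intact, non-recombinant molecule, and individual 3′ variants are harder to assign to a strain. Those finer questions would need clones or long reads, but the mixed infection stands.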